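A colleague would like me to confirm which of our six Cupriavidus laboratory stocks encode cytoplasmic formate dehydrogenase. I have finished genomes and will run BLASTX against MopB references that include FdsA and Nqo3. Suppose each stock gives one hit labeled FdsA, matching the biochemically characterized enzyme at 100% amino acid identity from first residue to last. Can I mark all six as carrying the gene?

Complete identity over the full length of a characterized enzyme is the detail that settles this. Each translated hit would be the very protein sequence already shown to work, with its metal-binding cysteine in place.

I'd be wary if these were merely similar sequences. In BLASTX surveys of prokaryotic genomes that accept 30% identity and 70% coverage, apparent Nqo3/NuoG subunits with no metal ligand can get counted as formate dehydrogenase, even when Nqo3 is in the database. Support for that is slim and the frequency isn't known. Still, in such a survey I'd align all the hits, strong ones too, and look for cysteine or selenocysteine at the ligand position, because resemblance doesn't guarantee any particular residue.

Here there is no mismatched or unaligned position where the ligand could have gone missing. Another alignment would repeat what the search already tells me, and neither the flanking genes nor extra NuoG references would change the assignment. On those results, I'll accept the best-match labels and enter all six stocks as carrying fdsA.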